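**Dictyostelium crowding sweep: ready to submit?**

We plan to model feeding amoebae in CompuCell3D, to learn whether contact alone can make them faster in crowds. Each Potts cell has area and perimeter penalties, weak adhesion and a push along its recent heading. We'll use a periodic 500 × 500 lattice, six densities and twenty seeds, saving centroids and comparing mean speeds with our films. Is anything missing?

**Best answer**

Your question depends on bodies obstructing each other, yet your rules only put a price on their size and boundary. When a simulation leaves a physical requirement unstated, objects driven hard enough can violate it, especially where the legitimate route is blocked. Averages may look sensible throughout.

Here the unstated requirement is that an amoeba is one piece. Two separate patches with the same label can meet the area target, and the push may pay for their extra perimeter. A blocked amoeba could then filter through its neighbours while its centroid glides along. Crowded speeds would be too high in all twenty seeds, and you would credit contact.

With persistent motion in Morpheus, a rise in speed with density can become a fall once connectivity is enforced, probably because this route closes. For your implementation that is only a suspicion, so test it before the full sweep.

Save label images and watch dense runs with every amoeba coloured separately. Count connected components per cell, joining pieces that meet across the periodic edges, and plot the fragmented fraction against density. Then repeat all six densities with connectivity enforced and nothing else altered. The constraint rejects moves, so confirm that lone amoebae still crawl realistically, and recalibrate if they don't. If a speed-up vanishes together with the fragments, treat it as an artefact.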